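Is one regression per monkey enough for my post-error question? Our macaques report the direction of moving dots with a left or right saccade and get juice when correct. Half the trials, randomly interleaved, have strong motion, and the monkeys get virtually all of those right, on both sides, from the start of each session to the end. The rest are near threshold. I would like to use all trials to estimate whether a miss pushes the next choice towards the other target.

A quick fit to all trials can report repetition after errors in an animal that actually switches while attending. That happens when the animal spends stretches ignoring the stimulus and choosing one side, so that those stretches supply a large share of its errors.

Your strong-motion trials rule that out as a practical concern. A monkey stuck on one target would miss about half of them during the episode. Yours miss virtually none, although these trials are frequent and scattered throughout the session. Their errors come from difficult decisions, so go ahead with one regression per monkey on all trials. You do not need a latent-state model.

Within each session, code win_k as +1 for a rewarded right choice k trials back, −1 for a rewarded left choice, and zero otherwise. Code err_k the same way for misses. With about seven lags, fit:

logit P(right) = session bias + β·signed coherence + Σ(a_k·win_k + b_k·err_k).

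Read negative b_k as switching after a miss and positive b_k as repeating. Report each monkey's weights with intervals and error counts.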